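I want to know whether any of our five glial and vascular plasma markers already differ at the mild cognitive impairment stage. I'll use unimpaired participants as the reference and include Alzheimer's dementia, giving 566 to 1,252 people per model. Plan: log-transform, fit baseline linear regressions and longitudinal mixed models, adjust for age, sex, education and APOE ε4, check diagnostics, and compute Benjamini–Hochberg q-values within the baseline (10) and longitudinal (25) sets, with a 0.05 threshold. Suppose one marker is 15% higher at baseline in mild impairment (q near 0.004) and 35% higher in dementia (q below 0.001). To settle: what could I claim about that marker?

The baseline comparison directly addresses whether the marker differs at the mild impairment stage. Five markers with two contrasts each make up the ten tests, and a q-value near 0.004 clears the threshold comfortably. Pooling the baseline and longitudinal tests would not overturn it.

One risk is confounding by kidney function or body size, both of which influence plasma proteins. To explain a 15% elevation, these would have to differ substantially between groups after adjustment for age and sex. As a rough illustration, even a marker inversely proportional to filtration would need about 13% lower filtration in the mildly impaired group. A smaller imbalance is more likely, and would trim the estimate without removing it.

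Another risk is reading the ordering of the groups as a trajectory. The 15% and 35% figures come from different people, and mild impairment has mixed causes, so its average could reflect a larger rise in a subset. That limits the interpretation but leaves the group difference intact.

The supportable claim is that this marker is already elevated in mild cognitive impairment, with an adjusted geometric mean about 15% above that of unimpaired participants, and is about 35% higher in Alzheimer's dementia, both surviving false discovery correction. The pattern is consistent with an increase across clinical stages, although a difference between the two impaired groups needs its own contrast. These results alone do not establish individual change, prediction of progression, Alzheimer's specificity or diagnostic usefulness.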